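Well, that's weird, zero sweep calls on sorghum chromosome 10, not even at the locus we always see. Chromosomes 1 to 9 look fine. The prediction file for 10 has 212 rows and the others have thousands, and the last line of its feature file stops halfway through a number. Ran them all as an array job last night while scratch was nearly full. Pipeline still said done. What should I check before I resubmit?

Scratch almost certainly filled while chromosome 10's features were being written, and the classifier scored the fragment. The zero calls tell you nothing yet, and your usual locus probably lies beyond row 212.

1. Read that task's log for "No space left on device" or "Disk quota exceeded". Check the scheduler record too (sacct on Slurm), since a time or memory kill also truncates files and would need a higher limit.
2. Check free space, your quota and inodes, including the temporary directory. Clear several times what a full chromosome needs, or write elsewhere.
3. Confirm that chromosome 10's input VCF and any intermediates reach the chromosome's end. Regenerate from the earliest incomplete file.
4. Check chromosomes 1 to 9 as well, since they shared the disk. Each should have a complete last line, a final window near the chromosome's end, and matching feature and prediction counts.
5. Delete chromosome 10's partial outputs and completion markers, or the pipeline may reuse them.

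Then resubmit only the affected tasks and rebuild any merged results or genome-wide thresholds. If it stops at the same row with space available, inspect the input around that position for a malformed record.

To prevent another false "done", add set -euo pipefail to the job script, write to a temporary filename, and rename it only after a completeness check passes.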